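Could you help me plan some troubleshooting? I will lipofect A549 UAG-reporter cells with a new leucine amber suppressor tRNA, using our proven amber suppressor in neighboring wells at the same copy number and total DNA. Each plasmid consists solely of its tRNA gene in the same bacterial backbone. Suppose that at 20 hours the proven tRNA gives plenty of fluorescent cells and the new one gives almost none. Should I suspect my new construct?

Neither plasmid carries a Pol II cassette, so yes, suspect the new construct. A good tRNA can look poor in lipofected A549 cells when it shares a plasmid with a CMV or EF1a marker, which sharply cuts the number of cells showing readthrough. That explanation does not apply to your design.

Success with the proven suppressor would show that the backbone, reporter and transfection procedure support readthrough at UAG. Sequence the new insert, check its anticodon, internal promoter elements and terminator, and verify the DNA preparation. If those are sound, redesign the tRNA.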